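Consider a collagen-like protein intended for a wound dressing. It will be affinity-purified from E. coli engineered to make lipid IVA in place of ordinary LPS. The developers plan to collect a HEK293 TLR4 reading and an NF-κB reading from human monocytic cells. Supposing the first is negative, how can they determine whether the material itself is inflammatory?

Each reading reflects protein plus host carryover, filtered through the cells' sensitivity. Such TLR4-negative protein can strongly activate THP-1 reporters supplemented with TLR4, MD2 and CD14, while their parent responds weakly despite detecting synthetic TLR2 ligands well. Therefore, use the supplemented cells.

Next, vary the carryover. Polymyxin B resin strongly reduces the activity, as established for one protein and clone, so check this material. Losing sample also lowers signal, so compare treated and untreated portions at equal concentrations.

Finally, cleanup may be partial. Keep the resin, and judge any remainder against mammalian-expressed protein, which avoids this background.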